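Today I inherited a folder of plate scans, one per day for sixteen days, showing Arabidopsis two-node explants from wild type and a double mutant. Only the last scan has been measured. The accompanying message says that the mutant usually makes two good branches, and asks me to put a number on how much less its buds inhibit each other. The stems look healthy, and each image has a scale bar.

The quick answer would be the relative growth index, the longer bud divided by both together. But a pair at 36 and 32 mm would give 0.53 whether they rose in step or the second sat suppressed until the first gave out. I'm tempted to call the latter unlikely, yet some genotypes do it often enough to drag down the average. I need the other fifteen scans measured.

I'll include explants once a bud beats about 2.5 mm a day, check that cutoff against the curves, and log the fraction included. Then I'll draw each explant's daily path, top length versus bottom length, and sort the paths into diagonal, along an axis, or along an axis with a sharp turn inward. For those that turn, I'll check that the late bud's start coincides with the leader's slowdown, and whether the index climbs and then sinks.

My reply will lead with those counts per genotype. Without turns, I can use the day-sixteen index. With many, I'll explain that the two good branches may conceal strong inhibition.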